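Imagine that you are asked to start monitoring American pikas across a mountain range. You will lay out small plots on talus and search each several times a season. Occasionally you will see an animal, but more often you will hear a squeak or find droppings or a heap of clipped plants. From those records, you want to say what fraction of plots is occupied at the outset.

Fit two models, one with false positives and one without, and plan for both before anyone goes uphill. Here is why. The familiar model lumps all your signs together and admits just one kind of mistake, missing a pika. Give each sign its own chance of true and of false detection, and estimated initial occupancy falls by something like a quarter. We don't yet know which answer is nearer reality, but someone shown only the first would never learn that the choice mattered.

So, on every search, write a one or a zero for each sign, ignoring anything old. Then grade each observation, because the same kind of sign can be strong or weak evidence. You might accept a sighting as unambiguous, along with fresh scat that is mucus-bound or accompanied by a fresh haypile. Other fresh scat, calls and fresh haypiles stay ambiguous.

Now, the chance of recording a sign is z times p, plus one minus z times f. Here z is one if the plot is occupied and zero otherwise, p is that sign's true detection probability, and f is its false one. For unambiguous observations, lock f at zero, which lets you estimate the others. See what tougher grading and different priors do. Then lock every f at zero, fit again, and show your readers both numbers.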